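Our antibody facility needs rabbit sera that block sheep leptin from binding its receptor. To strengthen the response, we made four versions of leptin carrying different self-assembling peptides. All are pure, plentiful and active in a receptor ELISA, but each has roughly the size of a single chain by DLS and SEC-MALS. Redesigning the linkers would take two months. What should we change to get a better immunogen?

Test the existing fusions in rabbits before redesigning anything. Proteins carrying these peptides can appear monomeric by both sizing methods and nevertheless elicit much stronger responses than the antigen alone. Weak association in crowded tissue is one possible explanation, though it remains unproven. Two months spent obtaining visible particles might replace an immunogen that already works.

If you cannot test all four, look for hints of avidity by surface plasmon resonance. Flow each protein, including plain leptin, over immobilized receptor at 200 nM for two minutes and wash for fifteen. Divide the response by its value at the start of the wash, and plot the natural logarithm against time. Run about six replicates so that a slightly slower decline can be distinguished from noise. Prioritize slower fusions and different peptide types, while keeping the rest eligible.

Include rabbits given plain leptin with the same boundaries, dose and adjuvant. Measure receptor blocking, leptin titers and peptide titers. The precedent is slim and comes from mice, so this control is how you will learn whether rabbits benefit.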